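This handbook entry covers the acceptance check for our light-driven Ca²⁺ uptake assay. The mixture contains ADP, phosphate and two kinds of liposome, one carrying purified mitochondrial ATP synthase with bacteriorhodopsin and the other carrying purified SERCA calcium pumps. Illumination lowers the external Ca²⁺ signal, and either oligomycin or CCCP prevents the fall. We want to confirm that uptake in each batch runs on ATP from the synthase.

These traces arise because light builds a proton gradient, the synthase makes ATP, and SERCA spends it.

1. Run illuminated vehicle, dark and inhibitor samples to isolate light-driven uptake.
2. Subtract the dark rate to remove drift, then calculate inhibition as 1 − treated/vehicle.
3. Attribute inhibition by both drugs to lost ATP supply. In intact muscle, oligomycin can also suppress Ca²⁺ signals through oxidants from the respiratory chain, a disputed effect to check there with antioxidants and oxidant probes. These liposomes have no respiratory chain, so the standard controls suffice.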